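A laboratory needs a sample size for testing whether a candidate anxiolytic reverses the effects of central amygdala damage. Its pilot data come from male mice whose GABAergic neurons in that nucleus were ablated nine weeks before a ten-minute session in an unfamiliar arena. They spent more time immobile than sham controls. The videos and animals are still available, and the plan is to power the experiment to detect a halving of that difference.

The calculation depends on what produced the immobility. The central amygdala helps inhibit excitatory neurons of the posterior basolateral amygdala. Ablating its inhibitory cells can make mice epileptic within one to two months, probably by releasing that brake, and novelty appears to provoke attacks. A tracker counts seizure-related arrest and postictal suppression as ordinary stillness.

Let f be the fraction of a session spent in ictal or postictal states, s the immobile fraction within them, and b the immobile fraction otherwise. Measured immobility is then:

M = f × s + (1 − f) × b

Rearranging gives:

b = (M − f × s) / (1 − f)

The plan assumes that M equals b, yet a drug could lower M just by suppressing seizures. Finding f requires EEG during the test itself, because video misses subtle events.

1. Check for unexplained deaths, and score existing footage, including transfers, blind to group. Use modified Racine stages: 1, facial movements; 2, head nodding; 3, unilateral forelimb clonus; 4, bilateral clonus with rearing; 5, falling; 6, death.
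2. Fit both groups with frontal and parietal skull screws and a cerebellar reference. Record EEG at 1 kHz with synchronized video over several home-cage days, the transfer and a fresh arena test.
3. Set detection thresholds from baseline and control traces. Inspect immobile bouts for spikes and for large discharges followed by flattening.
4. Mark each event from onset to EEG recovery to obtain f and s. Report seizure incidence, M and b. If f equals 1, b cannot be estimated.

Base any provisional sample size on the difference and variance in b, remembering that chronic epilepsy could affect b too. Short negative recordings cannot exclude sporadic or deep seizures. If seizures appear, consider a new pilot with earlier testing or acute reversible inhibition, still under EEG.

The novelty trigger is only an informal observation, and the effect on anxiety scores is unknown. Until f is measured, call the difference an ablation effect that may involve seizures.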